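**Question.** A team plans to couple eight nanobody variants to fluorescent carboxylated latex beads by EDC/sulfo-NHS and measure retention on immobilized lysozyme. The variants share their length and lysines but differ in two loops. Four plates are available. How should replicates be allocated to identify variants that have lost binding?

**Model answer.** Every measurement combines a mutation with an attachment. The two can interact, exaggerating or concealing a defect, and replication merely repeats the distortion. Inactive Parkin, for instance, regains its accumulation on damaged mitochondria when its tag self-associates, probably because the molecules dock together.

Here the bead is the attachment, and the chief risk runs the other way, towards false defects. On liposomes, variants with identical lysines can lose all signal after this chemistry while remaining able to bind, probably through changed coupling yield or orientation. On latex, that is a suspicion to test.

Spend the first plate comparing random coupling with single-site attachment, using terminally Avi-tagged, BirA-biotinylated variants loaded equally on streptavidin beads. A coupling artifact should disappear with the defined site. Use the other three for independent site-specific preparations, including parent and blocker-only wells on each.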